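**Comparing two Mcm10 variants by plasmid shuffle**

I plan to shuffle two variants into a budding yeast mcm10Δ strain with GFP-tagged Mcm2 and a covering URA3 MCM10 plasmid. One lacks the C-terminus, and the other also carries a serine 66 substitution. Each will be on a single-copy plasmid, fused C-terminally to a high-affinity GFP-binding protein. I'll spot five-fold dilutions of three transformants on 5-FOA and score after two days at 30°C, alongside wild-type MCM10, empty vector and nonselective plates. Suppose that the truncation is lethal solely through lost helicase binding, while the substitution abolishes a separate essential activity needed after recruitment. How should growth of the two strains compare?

On 5-FOA, only cells that have lost the URA3 plasmid grow, so each variant must supply all essential Mcm10 functions. The GFP-binding protein will attach it to Mcm2-GFP, providing a route to the helicase that doesn't need the missing C-terminus. If binding is all the truncation lacks, that should restore function. The double mutant will be recruited just as well, but recruitment cannot replace an activity needed after it arrives.

Could the bulky tags, or holding Mcm10 permanently on the helicase, spoil the comparison? They would have to be nearly lethal to erase it. The starting strain already lives with tagged Mcm2, and Mcm10 normally acts on the helicase and can travel with the fork, so there is no strong reason to expect a tether to block its work. Both variants also carry the same fusion. A modest burden could make rescued colonies smaller after two days, but would not create a difference that depends on serine 66.

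All transformants should grow on the nonselective plates, where the covering plasmid can remain. On 5-FOA, wild-type MCM10 should grow well and empty vector should fail.

**The tethered truncation should grow on 5-FOA across several dilutions, perhaps somewhat less well than wild type, while the version with the serine 66 substitution should show essentially no growth, like empty vector.**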